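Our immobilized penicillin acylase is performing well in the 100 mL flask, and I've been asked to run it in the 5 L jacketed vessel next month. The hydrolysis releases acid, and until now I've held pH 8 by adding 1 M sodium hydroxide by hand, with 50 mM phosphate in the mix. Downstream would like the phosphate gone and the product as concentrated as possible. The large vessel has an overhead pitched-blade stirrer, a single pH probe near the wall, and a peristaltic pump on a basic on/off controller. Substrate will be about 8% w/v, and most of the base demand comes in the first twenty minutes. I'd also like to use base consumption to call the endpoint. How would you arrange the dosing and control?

I'd drop the phosphate and run a pH-stat with 2 M sodium hydroxide, dosed in short pulses. Assuming potassium penicillin G, 5 L at 8% needs about 1.07 mol, or 540 mL. Size the pump for roughly 50 mL/min, since demand peaks at the start.

The main risk is local high pH, which damages both enzyme and penicillin. Feed through a narrow dip tube with a check valve into the impeller discharge, use baffles, and keep the beads fully suspended. Move the probe into well-swept liquid, away from the inlet.

Set pH 7.8, with a dosing cutoff at 8.2 and a cap on total base. Use a cycle timer to start at about two seconds on and four off, then turn the pump down as demand falls. Tune this beforehand by pumping acetic acid into water at the expected rate. If overshoot persists, 2 to 3 M ammonia is gentler, provided downstream accepts ammonium.

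Put the standardized base on a balance and zero it after adjusting the substrate's pH, before adding enzyme. Stop when uptake reaches about 95% of theory and the rate is below 1 to 2% of its initial value. Confirm by HPLC on the first runs, because penicillin degradation also consumes base.

Make the first run with half the enzyme, which halves the peak demand.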